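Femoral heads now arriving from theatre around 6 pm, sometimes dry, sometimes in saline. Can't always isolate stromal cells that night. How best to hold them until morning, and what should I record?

Keep them whole, submerged and at 4 °C, and process first thing. Stromal cells generally survive overnight well, though yield may drop, so aim for under 24 hours from excision.

1. On arrival, transfer the head in the hood to a sterile, leakproof pot, discarding any transport saline.
2. Cover it with cold alpha-MEM or DMEM plus penicillin/streptomycin, usually 100 to 150 mL. HEPES helps hold the pH. Buffered saline will do if there is no medium.
3. Refrigerate in secondary containment, away from anywhere it might freeze.
4. In the morning, rinse it and take cancellous bone from beneath the cut face, discarding dried or cauterised tissue.

Record the study ID, consent, age, sex, diagnosis (particularly fracture versus osteoarthritis) and relevant conditions or drugs, such as diabetes, steroids and bisphosphonates. Log the times of excision, arrival, refrigeration and processing, whether it came dry or in saline, time spent dry, and the holding medium and temperature. Afterwards, note tissue weight, nucleated cell yield, viability, colony count, days to first passage and any contamination.

Drying is the most avoidable damage, so give theatre prefilled sterile pots, or ask them always to cover the head in saline, never formalin. If you'll be comparing donors, consider holding every head overnight so that delay is consistent. Splitting two or three between immediate and morning processing will show what the wait costs.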